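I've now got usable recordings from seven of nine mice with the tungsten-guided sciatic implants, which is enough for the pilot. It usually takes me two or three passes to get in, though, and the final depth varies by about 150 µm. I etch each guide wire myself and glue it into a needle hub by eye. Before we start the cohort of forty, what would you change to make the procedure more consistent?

I'd start by replacing the gluing by eye with a jig. A wire just 2 degrees off axis puts the tip about 175 µm sideways over 5 mm and encourages skating. Hold the hub in a V-block, center the wire through a close-fitting capillary, and set the shortest workable protrusion against a stop while the glue cures. Roll each assembly under the microscope and reject any that wobble.

Etch the wires in batches with fixed concentration, voltage, immersion depth and time. Compare each tip with a photograph of one that worked, and use a fresh guide for each mouse.

Much of the depth scatter probably comes from dimpling and nerve movement. Support the moist nerve on a small grooved platform, fix the leg position, and drive with a manipulator at one angle and speed. Zero at first contact, let the tissue relax for a minute after puncture, then set depth against a mark on the implant. Watch that mark as you withdraw the guide, which can drag the implant back.

Try about ten insertions in fresh cadavers, aiming for eight or nine first-pass entries. If the wire bows on failed passes, shorten or thicken it, calculating its buckling load for a free tip (effective length factor 2 rather than 0.7), since even a sharp point may slide or move with the nerve. If you still fall short, add a tiny epineurial nick. Then freeze the protocol and log passes and depth for all forty.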